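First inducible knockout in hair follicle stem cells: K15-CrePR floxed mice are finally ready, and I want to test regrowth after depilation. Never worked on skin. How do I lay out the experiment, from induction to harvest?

I'd induce during the second telogen, the long resting phase starting around seven weeks of age, then depilate to trigger synchronized growth. CrePR needs RU486 (mifepristone), not tamoxifen. Start with five or six mice per genotype per harvest, using sex-matched littermates. Give Cre-negative floxed controls RU486 too, and include Cre-only and vehicle-treated groups in the pilot to check Cre effects and leakiness.

At about postnatal day 49, clip the back without nicking it. In pigmented mice, pink skin indicates telogen, so exclude animals with dark patches or fight wounds. Apply 1% RU486 in ethanol, about 100 to 200 µl, daily for five days. House vehicle controls separately because grooming transfers the drug, and handle it as a reproductive hazard.

Wait a week, then harvest a baseline group. K15-CrePR recombination is often mosaic, so measure deletion in sorted CD34-positive, integrin alpha-6-high bulge cells, since whole skin will understate it. Check protein loss too, by blot or staining, because a stable protein can outlast its gene in resting stem cells, sometimes by months.

Confirm the remaining mice are still pink, then wax about 2 by 2 cm under anesthesia, with analgesia according to your approved protocol. Clipping alone won't synchronize growth. Photograph every two days under fixed lighting. Controls should darken around days 5 to 7 and show hair around days 10 to 12. Harvest at day 2 or 3 for stem cell activation, day 5 or 6 for downgrowth and day 12 for full anagen. Follow one group for four weeks to distinguish delay from failure.

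Give EdU at 50 mg/kg intraperitoneally two hours before harvest. Always sample the same region, flatten it on filter paper and cut strips head to tail so follicles section lengthwise. Fix one overnight in 4% paraformaldehyde for paraffin and freeze another in OCT. Stage about 50 follicles per mouse blind, treating the mouse as your replicate. If regrowth looks normal, check that the new follicles are actually deleted, because escapers can rebuild them.

If deleted cells still hold protein at baseline, consider a preparatory depilation in all groups to dilute it through division, then score a second depilation once telogen returns. One cycle may not clear it, so confirm protein loss and recheck deletion before waxing again.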